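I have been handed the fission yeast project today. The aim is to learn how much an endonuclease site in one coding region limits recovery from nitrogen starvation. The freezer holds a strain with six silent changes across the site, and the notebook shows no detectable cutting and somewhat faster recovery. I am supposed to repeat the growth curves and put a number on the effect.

Before measuring, I need to know what those changes added. A new splice acceptor could divert the message into decay, making cleavage look less important despite being completely blocked. I only know of this from one budding yeast gene, so I will test it here. I will look for new acceptor motifs downstream of a usable donor, then compare a small in-frame deletion that stops cutting and preserves protein function. If the deletion recovers faster, and disabling the donor brings the silent mutant level while doing little alone, I will use the deletion, once RT-PCR shows no new junctions.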